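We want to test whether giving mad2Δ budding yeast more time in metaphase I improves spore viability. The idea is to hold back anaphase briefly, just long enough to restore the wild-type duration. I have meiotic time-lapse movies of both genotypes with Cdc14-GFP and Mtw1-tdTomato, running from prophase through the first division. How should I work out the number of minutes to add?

Most people would time each cell from prophase exit to Cdc14 release and add back the difference between genotypes. That could give you the wrong delay. In mad2Δ, release often comes before the kinetochores have even split, so it calls anaphase too early. The mutant also takes longer to reach metaphase I, which masks some of the shortening in any total.

Base the delay on cohesin loss, which still accompanies anaphase I in this mutant.

1. Film both genotypes with Rec8-GFP and Mtw1-tdTomato, leaving out Cdc14-GFP.
2. Record kinetochore reclustering (t0), splitting (t1) and the first abrupt, sustained fall in bulk Rec8 (t2). Ignore the pericentromeric remnant.
3. Check that fall against poleward separation in pilot movies of each genotype, then fix one threshold.
4. Set your target delay to the median t2 − t1 in wild type minus the median t2 − t1 in mad2Δ.

Report t1 − t0 separately, since postponing anaphase will not repair that earlier lag. Before dissecting tetrads, measure t2 − t1 in the delayed cells to confirm that you reached the target.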